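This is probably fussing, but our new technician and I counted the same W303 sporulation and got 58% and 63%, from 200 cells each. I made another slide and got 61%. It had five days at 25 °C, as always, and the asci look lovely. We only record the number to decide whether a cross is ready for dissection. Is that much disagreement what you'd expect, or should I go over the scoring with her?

That's just what you'd expect, and there's no need to go over the scoring. With 200 cells and about 60% sporulation, sampling alone gives a standard error of about 3.5 percentage points, so a count will usually land within seven points of the true value. Two people scoring identically would differ by five points or more about a third of the time, and your second slide sits right between the first two counts.

Record it as about 61% and go ahead with the dissection, since that's plenty and the asci look good. You can tell her that her count agreed well with yours.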